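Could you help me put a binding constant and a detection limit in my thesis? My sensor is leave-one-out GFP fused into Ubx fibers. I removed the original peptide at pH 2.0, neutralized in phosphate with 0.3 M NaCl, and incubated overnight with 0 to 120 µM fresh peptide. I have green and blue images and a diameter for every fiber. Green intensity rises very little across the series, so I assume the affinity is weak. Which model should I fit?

Nearly flat titrations like yours can arise when the sensor loses access to its own binding site. Ubx is positively charged, and the acidic rim of the stripped GFP's pocket seems to latch onto it as the acid is neutralized. At 0.3 M NaCl, or even 0.5 M, that attraction is poorly screened. Any constant you fitted could reflect blocked sites more than peptide affinity.

Collect the series again on new fibers. Strip for 10 minutes in 100 mM glycine-HCl at pH 2.0 and refold through three changes of 100 mM sodium phosphate at pH 8.0, with 1.25 M NaCl present throughout. Avoid 1.5 M, where background hides the response. Then titrate in the phosphate buffer with 0.5 M NaCl.

Normalize green intensity to diameter and blue dityrosine fluorescence, then to untreated fibers. Proceed only if 120 µM clearly exceeds the blank, which also checks this tentative explanation. If the curve approaches saturation, fit F = F0 + ΔF × c/(Kd + c), with c as free peptide concentration, and report an apparent Kd. Estimate the detection limit as three blank standard deviations divided by the initial slope.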